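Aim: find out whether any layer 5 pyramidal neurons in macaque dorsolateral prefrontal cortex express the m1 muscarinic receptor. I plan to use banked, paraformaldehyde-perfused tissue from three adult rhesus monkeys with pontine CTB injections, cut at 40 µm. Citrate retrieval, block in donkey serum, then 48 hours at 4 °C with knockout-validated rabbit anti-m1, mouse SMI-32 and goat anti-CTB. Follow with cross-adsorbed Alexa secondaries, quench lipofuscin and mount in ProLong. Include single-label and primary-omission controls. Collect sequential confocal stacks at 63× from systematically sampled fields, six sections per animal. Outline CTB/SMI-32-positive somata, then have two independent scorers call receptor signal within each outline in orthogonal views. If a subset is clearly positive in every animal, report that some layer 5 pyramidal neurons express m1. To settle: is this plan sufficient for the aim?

A false positive here would require something other than the neuron's own m1 to appear inside a correctly identified soma. Lipofuscin is the obvious candidate in adult macaque cortex, because it is cytoplasmic and fluoresces broadly. You quench it, however, and any remainder would show in the primary-omission sections. Bleed-through from bright CTB or SMI-32 labelling is covered by sequential acquisition and single-label controls, while three distinct host species and cross-adsorbed secondaries limit cross-detection.

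Those controls would not reveal genuine m1 in neighbouring processes pressed against the cell. That would be worrying for a mainly presynaptic receptor appearing as a thin rim. However, m1 is predominantly somatodendritic, with an intracellular pool, and these somata are roughly 15 to 30 µm across, against an axial resolution of roughly 1 µm. Orthogonal views at 63× should readily separate clear cytoplasmic signal from surrounding neuropil.

Antibody cross-reactivity would also escape omission controls. Knockout validation is the relevant protection, and although it was presumably done in mice, the receptor is highly conserved. An unrelated macaque protein producing convincing somatic staining remains possible, but nothing here makes it likely. Mistaken cell identity is similarly unlikely, since cortical neurons projecting to the pons are layer 5 pyramidal cells. CTB therefore resolves the ambiguity of SMI-32, which also labels layer 3.

The remaining concerns mostly cause missed cells. Long storage or incomplete antibody penetration could weaken staining, and your markers select only part of the layer 5 population. These would matter if you were estimating prevalence or interpreting an absence, but you propose only to report that some cells are positive. Clear examples in all three animals would support that statement.

I consider the plan sufficient for your aim and would go ahead as written. I am fairly confident that the risk of a false positive is low, and your proposed conclusion stays within what the method can show.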